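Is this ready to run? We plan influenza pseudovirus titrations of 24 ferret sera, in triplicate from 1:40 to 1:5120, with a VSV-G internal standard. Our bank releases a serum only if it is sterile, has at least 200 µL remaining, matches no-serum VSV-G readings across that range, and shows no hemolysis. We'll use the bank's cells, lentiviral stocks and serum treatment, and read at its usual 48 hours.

Your standard shares a well with the thing under test, so I asked whether it could shift and distort the comparison. Immunologists meet this when mutant B cells slow their normal neighbors' division and so look more improved than they are.

The equivalent here would be serum lowering VSV-G infectivity, making neutralization seem weaker. Ferret sera can do that nonspecifically, even after heating and receptor-destroying enzyme, which is why RdPro is the first envelope to try with untested ones.

But the error requires a serum that inhibits the standard, and your bank's release rule excludes those, under your conditions and at your dilutions. A control already shown to be flat needs no replacement. Run the triplicates as written and normalize to VSV-G.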